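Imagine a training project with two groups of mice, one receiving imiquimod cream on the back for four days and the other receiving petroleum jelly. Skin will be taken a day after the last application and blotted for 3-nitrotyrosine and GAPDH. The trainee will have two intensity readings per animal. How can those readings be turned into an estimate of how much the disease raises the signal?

Within the linear range, whole-lane intensity N is proportional to protein loaded times signal per unit protein at collection. GAPDH intensity G tracks loading, so R = N/G cancels it.

R therefore describes the skin at harvest. That matters after tempol, which depresses R within 30 minutes, with diseased values restored by 24 hours. These mice receive only cream or jelly, and the disease-related rise is detectable at the ordinary endpoint. Keep the next-day harvest, and calculate the fold increase as mean R for imiquimod divided by mean R for petroleum jelly.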